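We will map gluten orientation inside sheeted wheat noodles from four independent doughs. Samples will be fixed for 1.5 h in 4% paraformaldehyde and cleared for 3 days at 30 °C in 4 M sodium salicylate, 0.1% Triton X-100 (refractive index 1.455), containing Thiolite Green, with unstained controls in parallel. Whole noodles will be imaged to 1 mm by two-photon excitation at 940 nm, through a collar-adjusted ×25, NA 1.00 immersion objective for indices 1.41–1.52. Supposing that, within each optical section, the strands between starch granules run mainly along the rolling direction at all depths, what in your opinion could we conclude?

The useful question is whether anything after sheeting could create a preference for the rolling direction. Salicylate is the strongest candidate, because at 4 M it disrupts and swells starch and can loosen gluten. Formaldehyde cross-links the protein first, but does not fix starch, so spacings may change. Triton mainly removes lipid, PBS or other aqueous handling adds some hydration, and the dye marks thiols, none of which supplies a direction. To manufacture alignment from a random mesh, the noodle would have to lengthen much more than it widens. Roughly even swelling preserves angles, and an aligned network should, if anything, expand more easily across its strands, weakening the pattern. Measuring length and width before and after clearing would put a number on this.

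Residual scattering or index mismatch could broaden the focus at depth. However, 1.455 is well within your objective's range, the collar corrects much of the spherical aberration, and 940 nm excitation tolerates modest scattering. The remaining blur should be mainly axial and nearly symmetric within a section. It could hide the finest strands, but would have to smear features by micrometres along one axis to mimic alignment between granules, which is unlikely.

Laser polarisation could also favour dye molecules lying along one axis. A label on flexible protein side chains should have little orientational order, so I would expect at most a small brightness bias, rather than a change in the paths of strands.

I think you could conclude that the resolved gluten network is preferentially aligned with the rolling direction, in the imaged plane, throughout the depth examined in all four doughs. Alignment is therefore an interior feature as well as a surface one, consistent with stretching during sheeting. Quote depths and spacings as those of cleared noodles, and use the full stacks for any claim about out-of-plane tilt.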